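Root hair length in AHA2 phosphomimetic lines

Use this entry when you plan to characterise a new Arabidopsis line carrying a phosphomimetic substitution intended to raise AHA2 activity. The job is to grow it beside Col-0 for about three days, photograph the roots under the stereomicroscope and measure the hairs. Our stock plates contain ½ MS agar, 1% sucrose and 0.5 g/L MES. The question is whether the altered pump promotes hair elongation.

Score each line at two buffer strengths, because stock plates alone can give a misleading ranking. Young seedlings with AHA2 activated by C-terminal truncation acidify this medium and grow shorter hairs than Col-0, yet on 10 mM MES their hairs are the longer ones. Whether phosphomimetic pumps do likewise is an open question, which these steps address for your line.

1. Prepare stock medium (about 2.5 mM MES) and medium with 10 mM MES, both at pH 5.7. This pairing matters most, since it shows whether the phenotype depends on how well the agar resists acidification.
2. Equalise potassium. Titrating more MES takes more KOH, which would otherwise be a second difference between the media.
3. Sow Col-0 and the test line on several plates of each, so that every comparison has its own control. Include a truncation line if available, as a reference for the reversal.
4. Image all seedlings at one age. The truncation pattern is known at 3.5 days on stock plates and 2.5 days on strong buffer, but using different days would confuse age with medium.
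5. Measure hairs that have stopped elongating. On stock plates, truncation hairs set off faster and finish roughly an hour and a half early, so an early lead says little about final length.
6. Test the genotype-by-buffer interaction on seedling or plate means, because hairs on one root are not independent.
7. Grow Col-0 on plates ranging from pH 5.7 down to 5.0 to gauge acidity by itself. A working series gives progressively shorter hairs.

If the difference from Col-0 is the same on both media, put a pH microelectrode at the root surface to verify that the buffer holds, and then seek a cause other than medium acidification. If the difference shrinks or changes sign, retain both media for that line and record its hair phenotype as dependent on buffering.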